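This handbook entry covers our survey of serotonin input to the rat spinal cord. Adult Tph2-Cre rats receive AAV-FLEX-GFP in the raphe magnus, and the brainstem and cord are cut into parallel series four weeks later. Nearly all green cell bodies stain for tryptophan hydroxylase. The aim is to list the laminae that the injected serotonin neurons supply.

1. Reserve a series covering every candidate lamina. FLEX vectors can express without Cre, so some green axons may belong to other neurons despite a convincing injection site.
2. Stain it for GFP, serotonin transporter (SERT) and serotonin with spectrally distinct secondaries, because identity must be established in the axons themselves.
3. Collect high-resolution confocal stacks in each field. Accept a fiber only if SERT or serotonin follows it through successive planes, since chance crossings mimic colabeling.
4. List only laminae containing confirmed winding, varicose fibers. Smooth, straight axons indicate passage, and clustered stray axons could imitate a target.
5. Divide colabeled GFP length by total GFP length for each lamina and rat, because specificity varies.
6. Record GFP-only fibers as unconfirmed, since real serotonin axons can stain faintly. Check the stain against neighboring serotonin axons at equal depth.
7. Examine injected Cre-negative rats to see where leak appears. In ascending mouse pathways, expect roughly 1–10% stray axons, but that estimate rests mainly on lox-stop-lox vectors, so use step 5 to assess your cords.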